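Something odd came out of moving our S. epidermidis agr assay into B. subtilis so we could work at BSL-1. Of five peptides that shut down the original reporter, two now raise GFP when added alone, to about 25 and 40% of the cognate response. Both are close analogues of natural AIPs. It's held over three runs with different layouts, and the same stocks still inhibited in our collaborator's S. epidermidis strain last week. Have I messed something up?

Probably not. Some peptides that inhibit agr in the native species activate a Bacillus reporter when added alone, particularly natural AIPs and close analogues like yours. The likeliest explanation is that these two are partial agonists in this host: they activate weakly when there is no endogenous AIP, but should still inhibit when they have cognate AIP to displace. Why the hosts differ is unsettled, though membrane composition and AgrC or AgrA levels may contribute. Your repeats and your collaborator's result argue against plate effects or spoiled stocks.

I'd run the first check, and go on to the others only if it doesn't fit:

1. Titrate each from about 0.1 nM to 10 µM, alone and against cognate AIP at its EC80. For a partial agonist, the rising and falling curves should converge on the same plateau, near 25 or 40% if your original doses were saturating.
2. Include a strain lacking AgrC and cell-free peptide wells. Any increase there indicates a receptor-independent effect or fluorescence.
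3. Sequence agrCA and compare it with the original strain, since a different agr group or a point mutation can turn an inhibitor into an activator.
4. Lower agrCA expression. If the agonism fades while the cognate response survives, your new reporter was amplifying weak activity.

If the curves converge, carry on with the assay, testing every peptide both alone and in competition, since an apparent activator here may be an inhibitor natively. Report these two as partial agonists in Bacillus and inhibitors in S. epidermidis, and keep confirming leads in the native host.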